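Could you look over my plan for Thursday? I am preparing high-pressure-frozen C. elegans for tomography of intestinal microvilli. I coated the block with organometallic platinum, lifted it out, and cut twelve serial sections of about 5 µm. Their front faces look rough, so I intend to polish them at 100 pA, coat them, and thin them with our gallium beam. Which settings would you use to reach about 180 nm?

Make one change to the order: put platinum on the tops of the sections before you polish anything.

The coat on your block does not cover the surfaces exposed by slicing. Your polishing beam would therefore enter bare material, whose irregularities probably become grooves in the face. Platinum laid over those grooves has gaps, and milling through the gaps produces thickness streaks called curtains. Dropping to 100 pA costs time without adequately preventing this. Nor will aiming the deposition squarely at a rough face close the gaps.

Here is the plan for Thursday.

1. Make sure all twelve sections are securely attached.
2. Turn the grid perpendicular to the gas injector and cap the tops with organometallic platinum for about 20 seconds.
3. Bring the grid perpendicular to the ion beam. Polish each front face through the cap with a cleaning cross-section at 30 kV, with the depth set to about 4 µm. You can use 1 nA.
4. Inspect the faces. If you see grooves, check whether the cap survived before you reduce the current.
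5. Go back to a milling angle near 10° and coat the polished faces for about 60 seconds.
6. Use 1 nA down to 2 µm, 0.5 nA to 1.4 µm, 0.3 nA to 800 nm, and 0.1 nA to 500 nm.
7. Reach your 180 nm at 50 pA, with 0.4–0.8° of overtilt to even out the rear.

The support for this is qualitative and comes from plant tissue, and other labs have had mixed outcomes, so try a spare worm section first. Tune both deposition times until the cap outlasts polishing and some front coating outlasts thinning. In the cryo-TEM, you want a platinum band without voids and few streaks behind it. If streaks start at holes in the band, revisit the polish and coating.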